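When several things feed one measurement, giving one of them all the credit exaggerates it. Microbiologists estimate bacterial polysaccharide from the Congo red that leaves solution when a culture is spun down. But the antibiotic gentamicin can precipitate the dye, probably by charge pairing, and that loss is scored as polysaccharide too.

Materials chemists estimate magnetic nanoparticle mass from total iron. After warm citric acid treatment, much of that iron may be dissolved or in tiny fragments, so the assay reports more particle mass than exists.

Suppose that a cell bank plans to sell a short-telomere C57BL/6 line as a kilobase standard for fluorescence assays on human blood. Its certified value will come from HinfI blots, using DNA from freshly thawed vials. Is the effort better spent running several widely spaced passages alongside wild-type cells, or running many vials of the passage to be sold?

Here too a composite would be certified as one ingredient, and so overstated. Subtelomeric DNA adds to fragment length as precipitated dye and dissolved iron add to their totals. Every blood sample calibrated against the standard would inherit the exaggeration.

Choose the spaced passages. These mouse fragments include roughly 10 kb that isn't telomere, too much to leave to a footnote. Measure the digests fluorometrically, load them equally on one pulsed-field gel, and regress mean length on total probe signal. Certify the mean minus the zero-signal intercept, with its uncertainty. If the mean lies close to the intercept, obtain the value by nanopore sequencing instead.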